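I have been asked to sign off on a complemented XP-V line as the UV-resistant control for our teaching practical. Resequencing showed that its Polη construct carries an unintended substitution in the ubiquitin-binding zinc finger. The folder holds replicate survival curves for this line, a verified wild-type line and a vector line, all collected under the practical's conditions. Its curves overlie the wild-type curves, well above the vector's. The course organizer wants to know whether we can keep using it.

Most people would simply compare the line with wild type and vector, and I think that is right here.

I do remember when that comparison misleads. A Polη zinc finger point mutant can accumulate poorly on chromatin and protect cells less than a nuclear-targeted protein with no finger at all. Anyone blaming its whole survival defect on lost ubiquitin binding would then overstate the need for binding. Sorting that out takes a truncation and chromatin fractionation.

But these curves overlie wild type. There is no survival defect to explain, so there is none to misattribute, and extra constructs could not change the decision.

I will read off the dose leaving 37% survival in each replicate and calculate rescue lost as (wild type − this line)/(wild type − vector). Provided the values cluster near zero and the separation from vector is reproducible, I will approve the line and record the substitution on its stock sheet. My note will say that it works as a resistant control under these conditions, without making any claim about ubiquitin binding.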